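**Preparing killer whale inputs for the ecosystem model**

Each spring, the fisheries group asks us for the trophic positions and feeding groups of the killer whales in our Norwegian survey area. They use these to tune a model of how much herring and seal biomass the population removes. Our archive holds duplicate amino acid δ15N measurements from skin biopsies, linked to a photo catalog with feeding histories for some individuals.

The tempting shortcut is to export the default glutamic acid–phenylalanine result. It overstates enrichment per step in whales and would hand the modelers values about two levels too low.

1. Remove peaks below the size at which duplicates diverge, because their noise carries into every estimate.
2. Compute TP = 1 + (Pro − Phe − 3.1)/4.5. Proline may perform better because diet quality affects it less.
3. Before exporting anything, confirm that whales with feeding histories sit about one level above their diet-weighted prey mean. This step matters most, because outside support is inconsistent and the formula can put species in the wrong order. Withhold estimates if agreement is poor.
4. Restrict contrasts to one population's skin, where errors are largely shared. Tell the modelers that absolute uncertainty is around 1.5 levels.
5. Assign tentative feeding groups by clustering raw Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values (Euclidean distance, complete linkage), naming clusters from cataloged diets. TP and threonine can both overlook occasional seal-eating.
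6. Attach sampling dates, since skin records only recent months.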